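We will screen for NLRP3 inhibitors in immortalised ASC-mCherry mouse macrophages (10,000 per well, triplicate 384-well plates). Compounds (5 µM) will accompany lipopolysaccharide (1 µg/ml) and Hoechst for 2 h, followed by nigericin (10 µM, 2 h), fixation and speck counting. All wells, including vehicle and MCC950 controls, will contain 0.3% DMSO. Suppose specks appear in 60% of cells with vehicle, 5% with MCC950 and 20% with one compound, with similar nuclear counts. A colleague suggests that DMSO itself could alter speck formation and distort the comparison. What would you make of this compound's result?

The compound is a convincing primary hit. It cuts speck formation by two thirds, giving about 73% of the inhibition achieved by MCC950.

DMSO can dampen inflammasome activation, but mainly at concentrations well above 0.3%. To distort this comparison, it would have to differ between wells or suppress the response enough to obscure inhibition. Here every well receives the same amount, and the controls span a wide window, from 60% to 5%, in its presence. The solvent therefore cannot explain the fall to 20%. Similar nuclear counts also argue against cell loss as the cause. Take the compound forward to dose-response confirmation as an inhibitor of speck formation.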